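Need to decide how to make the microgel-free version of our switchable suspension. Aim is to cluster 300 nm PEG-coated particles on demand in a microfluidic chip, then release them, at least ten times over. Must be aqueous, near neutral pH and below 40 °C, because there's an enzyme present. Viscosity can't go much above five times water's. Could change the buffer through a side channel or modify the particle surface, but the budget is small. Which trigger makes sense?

I'd use depletion, adding free polymer through the side channel to cluster the particles and plain buffer to release them. It's cheap, needs no surface chemistry and is usually gentle on enzymes.

Screen 0.5 to 4% w/v of 35 kDa PEG in your enzyme buffer, in tubes first. This should stay roughly within your viscosity limit, though check the top end. Switching to PEG of 8 kDa or less is unlikely to save viscosity, since PEG-coated particles can need around 10% of such short chains to cluster. Keep 50 to 100 mM salt to screen charge repulsion, and work about 20% above the clustering threshold so release stays easy. Confirm that clusters form quickly enough at your working temperature and particle concentration, that dilution redisperses them and that the enzyme remains active.

The main difficulty is keeping the particles during washing. Hold them in a shallow chamber behind a 100 nm track-etched membrane, allowing several minutes or more per exchange. Free enzyme will pass through too, so include it in both feeds. Passivate the walls with PLL-PEG or Pluronic F127, since depletion also pulls particles onto surfaces, and compare singlet counts over ten cycles.

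There are good alternatives:

- If a thick coating prevents clustering, try 0.1 to 0.5% of 200 to 300 kDa PEO for a longer attraction range, rechecking viscosity and membrane passage.
- If the chamber must stay sealed, graft on linear PNIPAM and cycle between 25 and 37 °C, though release may be less complete.
- If you can replace the particles, PEG-coated superparamagnetic beads chain and release quickly with a removable magnet.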